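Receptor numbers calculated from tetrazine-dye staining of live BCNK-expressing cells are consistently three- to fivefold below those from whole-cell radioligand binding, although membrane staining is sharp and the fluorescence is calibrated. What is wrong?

Most likely only a fraction of your surface receptors carry dye. Calibration counts fluorophores, and a sharp outline says nothing about occupancy. On live cells, labeling can slow sharply after a minute or two, leaving most receptors unlabeled, enough to explain your gap. This varies between systems, so measure your fraction.

Wash out free BCNK for an hour or two, since it consumes tetrazine, then use about 1.5 µM fresh dye for 5 minutes on ice. More dye or time gives diminishing returns, more dye can harm cells, and a plateau doesn't prove completeness. Stain a cytoplasmic C-terminal eGFP fusion and count both fluorophores at the membrane, calibrating brightness by fluorescence correlation spectroscopy with eGFP and BCNK-reacted dye. Efficiency is 0.8 × dye count / eGFP count, allowing for dark eGFP. Divide identically stained samples' counts by that.

Next, the radioligand may be counting internal receptors, which an impermeant dye misses. This becomes a strong contender if your ligand is lipophilic or binding is done warm. Repeat at 4 °C to equilibrium, defining surface sites with an impermeant competitor, or an acid strip for peptide ligands.

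Third, some binding sites may lack BCNK because they are endogenous receptors, readthrough products or truncations that still bind. Measure binding in untransfected and no-BCNK cells and subtract that contribution.

Before any of this, check that you're comparing the same population, using the mean fluorescence of all cells from the same transfection. Binding gives a mean, and the median of a skewed population can be severalfold lower.

If the gap persists, use surface radioligand binding for absolute numbers and the dye for distribution and relative changes.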